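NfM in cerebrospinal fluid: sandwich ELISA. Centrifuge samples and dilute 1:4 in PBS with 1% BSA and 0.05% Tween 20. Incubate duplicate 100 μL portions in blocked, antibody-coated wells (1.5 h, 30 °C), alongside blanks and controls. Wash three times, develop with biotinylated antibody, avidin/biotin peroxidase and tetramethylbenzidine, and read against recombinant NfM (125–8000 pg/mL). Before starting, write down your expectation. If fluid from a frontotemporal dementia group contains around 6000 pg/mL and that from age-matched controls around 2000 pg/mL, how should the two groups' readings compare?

After fourfold dilution, I would have about 1500 and 500 pg/mL in the wells, both comfortably inside the standard range, with the lower at four times the bottom standard.

If the comparison came out wrong despite good blanks and controls, I would look for something present in the samples but absent from the standards. Could albumin or immunoglobulin G block or add signal? Cerebrospinal fluid contains roughly 0.2 to 0.5 mg/mL protein, so after dilution it contributes around 0.1 mg/mL, against about 7.5 mg/mL BSA from the diluent. Immunoglobulin G falls to roughly 10 μg/mL or less, and the wells are blocked and washed before detection. To erase a threefold difference, interference would have to suppress the dementia signal selectively by two thirds, or add the equivalent of 1000 pg/mL to control wells. I find that implausible in such a dilute matrix, and a modest shared recovery error would leave the ratio intact.

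I therefore expect the dementia group to read about three times higher: around 1500 versus 500 pg/mL from the curve, or 6000 versus 2000 pg/mL after correcting for dilution. Raw absorbances should be clearly higher too, though not necessarily by exactly threefold.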